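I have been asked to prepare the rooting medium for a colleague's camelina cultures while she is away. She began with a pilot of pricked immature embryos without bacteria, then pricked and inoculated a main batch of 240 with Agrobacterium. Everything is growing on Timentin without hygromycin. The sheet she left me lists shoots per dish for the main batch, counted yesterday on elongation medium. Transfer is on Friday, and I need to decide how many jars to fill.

I should total the shoots on her sheet and pour for that number, with the usual few spares. The jar count is total shoots divided by shoots per jar, rounded up, and the volume is the jar count times our normal fill.

I would be wary if I were projecting from her bacteria-free pilot. Inoculating pricked camelina embryos may raise their shoot output to double or more, so that projection could leave me badly short. The evidence for the effect is slight, and I would want counts from pricked, inoculated embryos before trusting a forecast.

Yesterday's numbers, however, come from the very shoots I will be moving. Whatever wounding and inoculation did to this batch is already visible in the dishes. The pilot never enters my arithmetic, and multiplying the count again would only waste medium.

I will check that every dish is on the sheet, leave out any that have become contaminated, and prepare the jars with 150 mg/L Timentin in time for Friday. Finding out which plants are transgenic can wait for PCR.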